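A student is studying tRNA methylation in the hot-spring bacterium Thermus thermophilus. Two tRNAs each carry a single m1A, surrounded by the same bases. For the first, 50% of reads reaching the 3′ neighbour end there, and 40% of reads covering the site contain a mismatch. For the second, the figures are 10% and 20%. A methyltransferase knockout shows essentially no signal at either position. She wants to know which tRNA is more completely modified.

Question 1. What do the reads establish?

Answer. Combining arrest a and mismatch m as s = a + (1 − a)m gives 0.70 and 0.28. With equal recovery of stopped and read-through cDNAs, these are minimum occupancies. Either tRNA could be fully modified, because m1A copied correctly to T leaves no trace.

Question 2. Do the shared surroundings make the first tRNA the likely winner?

Answer. They do not justify even a tentative ranking. Detection can differ between sites with the same neighbours. For example, both tRNAs could be 80% methylated and detected with probabilities of about 0.88 and 0.35. A short synthetic standard might represent neither.

Question 3. What would settle the matter?

Answer. She should purify each tRNA from the sequenced sample and perform nucleoside LC-MS with an isotope-labelled internal standard. Multiplying m1A/A by the adenosines per tRNA gives occupancy to roughly 10%. Since the evidence for unequal detection is slight and comes from rRNA, she can test it here by comparing s/occupancy between her tRNAs.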